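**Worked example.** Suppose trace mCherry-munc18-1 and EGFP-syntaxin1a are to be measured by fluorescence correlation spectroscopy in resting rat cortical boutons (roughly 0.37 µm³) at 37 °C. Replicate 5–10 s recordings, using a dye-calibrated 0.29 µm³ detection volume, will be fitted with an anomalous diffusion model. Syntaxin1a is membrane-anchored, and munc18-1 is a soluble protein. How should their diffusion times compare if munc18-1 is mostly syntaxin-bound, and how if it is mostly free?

The obvious reading is that a bound protein moves with its partner. If munc18-1 is mostly bound, its diffusion time should be close to that of syntaxin1a. If it is mostly free, its diffusion time should be much shorter.

A bouton is packed with vesicles and is only slightly larger than the detection volume, so could crowding slow free munc18-1 enough to make it look bound? To do so, it would have to close the whole gap between cytosolic and membrane diffusion.

We can estimate that gap using τ = w²/4D, with a lateral beam radius w of roughly 0.25 µm. Tagged munc18-1 is about 95 kDa and would diffuse at roughly 60 µm²/s in water at 37 °C. Allowing a generous ten- to twentyfold slowing in a crowded bouton leaves 3–6 µm²/s, giving a diffusion time of roughly 3–5 ms. A membrane-anchored protein such as syntaxin1a moves at roughly 0.1–0.3 µm²/s, giving about 50–150 ms. Even with heavy crowding, the free protein is still around ten or more times faster.

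The bouton is about 0.9 µm across, against a beam width of about 0.5 µm, so free molecules can still move rapidly between bright and dim regions. Obstacles and boundaries will distort the curves and can lower the anomaly exponent, which makes the absolute coefficients approximate. They should not erase a difference this large, and both timescales fit comfortably within a 5–10 s recording.

The original prediction holds. Mostly bound munc18-1 should have a diffusion time similar to that of syntaxin1a, on the order of tens of milliseconds or longer. Mostly free munc18-1 should have a diffusion time of a few milliseconds, while syntaxin1a stays slow.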